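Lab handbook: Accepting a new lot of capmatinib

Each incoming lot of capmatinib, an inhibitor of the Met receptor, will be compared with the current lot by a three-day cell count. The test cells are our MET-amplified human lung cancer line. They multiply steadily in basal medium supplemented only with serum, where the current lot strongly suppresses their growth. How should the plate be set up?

1. Keep the routine medium. One Met-amplified mouse mammary tumor line needs Met's ligand, hepatocyte growth factor, to divide. Because labs' outcomes differ, unfamiliar lines need testing with and without it. Ours already grows and responds without that supplement.
2. Seed replicates and count at baseline, so that growth can be calculated.
3. Run matching dilutions of both lots beside solvent controls, so that only the lot differs.
4. After three days, calculate doublings as log2(final count/baseline count). Accept the lot if the curves agree within the lab's usual tolerance.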